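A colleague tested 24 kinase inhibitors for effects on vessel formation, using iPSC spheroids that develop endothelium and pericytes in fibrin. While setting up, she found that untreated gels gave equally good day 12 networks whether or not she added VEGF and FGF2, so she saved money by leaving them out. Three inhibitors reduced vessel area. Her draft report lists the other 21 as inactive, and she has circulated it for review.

The report can only say that those 21 did not reduce area in basal medium. Matching controls do not imply matching drug responses. Without supplements, networks start within the spheroids, whereas VEGF and FGF2 encourage early outward sprouts. A compound may disrupt one route far more than the other. The Notch inhibitor DAPT, for example, can leave only rounded cells in supplemented medium, while basal cultures keep a normal area of thinner, shorter vessels. Her screen could have called it inactive.

She should repeat all 24 on days 2–12, placing basal wells beside wells containing 50 ng/mL VEGF and 20 ng/mL FGF2. Each medium needs its own vehicle controls and hit threshold, and a hit in either counts. Alongside area, she should record branch dimensions, sheets and rounded cells.

Switching entirely to supplemented medium would risk understating other effects, such as that of BMP inhibition. Since these patterns are known for few compounds, she should confirm any discrepancy with a compound-by-medium interaction test across independent differentiations.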